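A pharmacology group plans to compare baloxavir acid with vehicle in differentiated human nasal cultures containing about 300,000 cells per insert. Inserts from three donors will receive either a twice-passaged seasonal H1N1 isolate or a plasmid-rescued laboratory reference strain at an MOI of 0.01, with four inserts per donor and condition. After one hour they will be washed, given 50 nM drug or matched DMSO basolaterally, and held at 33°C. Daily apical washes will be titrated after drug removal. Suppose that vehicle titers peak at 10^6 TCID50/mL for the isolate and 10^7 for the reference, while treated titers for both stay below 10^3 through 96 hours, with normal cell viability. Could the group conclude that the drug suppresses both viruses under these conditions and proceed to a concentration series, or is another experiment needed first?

A low TCID50 tells me that a wash failed to infect the indicator cells, so I first wonder whether baloxavir could be acting in the titration plate. It is potent enough for carryover to matter, and some could cross the epithelium. But it is given basolaterally, the samples are apical, and drug is removed before titration, with serial dilution reducing any residue further. I can't reasonably attribute the result to that.

Dead or damaged cultures would also release little virus, but viability is normal and DMSO is matched. Could the treated inserts simply have missed being infected? An MOI of 0.01 on 300,000 cells is about 3,000 infectious units each, and treatment starts only after inoculation, so chance failure confined to treated inserts across three donors is implausible. Nor can leftover inoculum explain vehicle titers of 10^6 and 10^7 per mL after washing. Those require substantial replication.

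I next consider whether the viruses register differently in the assay. A laboratory strain may infect indicator cells more readily than a recent isolate, which could contribute to the tenfold gap between their peaks. Each is compared with its own vehicle control, though, and treated titers lie more than 1,000-fold below the vehicle peak for the isolate and more than 10,000-fold below it for the reference. Those bounds can't rank their susceptibility, but the group isn't claiming a ranking. Minor variants in the isolate don't trouble me either, since daily sampling shows no breakthrough above 10^3 through 96 hours, and later rebound lies outside the claim.

Strong inhibition at 50 nM also fits an endonuclease inhibitor typically active against susceptible influenza at low nanomolar concentrations. I am highly confident that the group can conclude that the drug suppresses both viruses under these conditions, and I would go straight to the concentration series.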